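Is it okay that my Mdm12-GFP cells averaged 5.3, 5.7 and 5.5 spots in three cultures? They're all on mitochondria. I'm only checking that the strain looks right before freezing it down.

Yes, that looks right. A handful of spots per cell, all on mitochondria, is what you expect from Mdm12-GFP, and your three cultures agree closely. Go ahead and freeze it.

1. Grow a fresh overnight culture from a single colony in YPD, or selective medium if the tag is on a plasmid.
2. Mix 0.7 ml of culture with 0.3 ml of sterile 50% glycerol to give 15%.
3. Store two vials at −80 °C, ideally in separate freezers.

Save a representative image with the strain record, along with the medium and imaging settings, since counts depend on both. To revive it, scrape a little from the frozen surface onto a plate without letting the vial thaw.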